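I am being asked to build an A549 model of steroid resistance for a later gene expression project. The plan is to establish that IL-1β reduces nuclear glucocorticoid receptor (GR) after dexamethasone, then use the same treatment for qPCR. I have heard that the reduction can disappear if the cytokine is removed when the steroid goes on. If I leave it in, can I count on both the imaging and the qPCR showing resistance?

For the imaging, I can. In A549 cells, 16 hours of 5 ng/mL IL-1β, followed by an hour of 10 nM dexamethasone with the same cytokine concentration, lowers nuclear GR by about 30% relative to steroid alone. Changing to plain steroid medium leaves no clear drop, and I would be discarding a usable model. My vehicle, cytokine-only and steroid-only wells will get matching medium changes.

For qPCR, the promise is narrower. With continuous IL-1β at this steroid dose, induction of FKBP51, TTP and IRF8 falls, while GILZ and DUSP1 are largely spared. Leaving the cytokine in will therefore not make every gene look resistant. I also need a time course, because FKBP51 mRNA peaks around five hours into the challenge.

The dependence on schedule is established for nuclear GR, so I would have to check before claiming that washout erases the transcriptional effect too. The 30% figure stays with the imaging.

I will keep IL-1β present through both phases and follow all five genes over several hours.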